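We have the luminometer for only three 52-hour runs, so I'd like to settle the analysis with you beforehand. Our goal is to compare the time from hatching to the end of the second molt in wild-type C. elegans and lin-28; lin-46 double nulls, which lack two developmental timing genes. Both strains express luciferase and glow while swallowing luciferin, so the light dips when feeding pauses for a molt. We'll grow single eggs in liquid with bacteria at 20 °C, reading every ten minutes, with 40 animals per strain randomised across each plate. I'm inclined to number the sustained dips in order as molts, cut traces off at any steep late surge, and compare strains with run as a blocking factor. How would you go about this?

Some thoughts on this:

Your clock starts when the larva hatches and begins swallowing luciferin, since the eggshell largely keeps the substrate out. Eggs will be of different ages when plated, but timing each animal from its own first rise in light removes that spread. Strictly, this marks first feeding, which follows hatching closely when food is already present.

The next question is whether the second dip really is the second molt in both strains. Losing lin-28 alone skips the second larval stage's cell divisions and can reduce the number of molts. Losing lin-46 as well suppresses much of that, though it need not make every later molt normal in liquid. Fortunately, you need only the first two, counted in order within each trace, whichever cell fates accompany them. Each pause lasts an hour or more, so it spans enough readings to stand apart from a brief lapse in feeding.

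Could cutting at a surge remove anything you need? It would matter if you were counting all the molts, because a surge might conceal one. But your clock stops at the second recovery, and a surge late in development comes after that measurement is complete, whatever its cause.

At 20 °C, wild types finish the second molt roughly 25 hours after hatching. Allowing twelve hours for the egg leaves about fifteen for slower mutants. Randomised positions spread well effects across strains, and blocking absorbs differences between runs.

I would go ahead as you propose, numbering sustained dips, trimming late surges and comparing strains with run as a block. I am confident that this suits the interval you want.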